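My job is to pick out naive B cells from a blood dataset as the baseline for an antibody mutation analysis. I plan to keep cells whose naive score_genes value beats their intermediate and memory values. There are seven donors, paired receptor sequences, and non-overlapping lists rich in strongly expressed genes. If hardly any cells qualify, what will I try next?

My filter assumes that three separately built scales share a zero. If some incidental property moves each scale, good candidates can lose. Silencing RNAs suffer this in fluorescent reporter tests: those aimed far from the fluorescent gene can look weak, possibly through RNA folding or continued translation.

For me, the incidental property is where markers fall within the top expression bin. Roughly its lower two-thirds score too low against that bin's controls, and its upper third too high. A naive list concentrated in the lower part would cost me real baseline cells.

Keeping the lists distinct doesn't stop these offsets from driving related states into one label. I'll switch to Adjusted Neighborhood Scoring, and really should begin with it. That means pooling donors, ordering genes by mean log-normalized expression, dropping markers in the top 50, and subtracting from each marker its best-matched window of 100 non-signature genes. Before filtering, I'll check that all three scores average near zero.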